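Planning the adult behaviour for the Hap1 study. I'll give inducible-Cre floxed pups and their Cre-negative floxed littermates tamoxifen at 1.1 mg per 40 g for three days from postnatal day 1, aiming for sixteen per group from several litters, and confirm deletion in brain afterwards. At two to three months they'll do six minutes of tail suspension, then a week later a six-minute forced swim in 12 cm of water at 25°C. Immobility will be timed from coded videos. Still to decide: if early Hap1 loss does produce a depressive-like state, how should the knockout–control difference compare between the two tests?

Both tests measure how readily a mouse stops struggling in an inescapable situation, so a general shift towards passive coping should show up in each. Tamoxifen exposure and litter background are shared between the groups, and coding the videos keeps my expectations out of the scoring.

The fixed order deserves a thought, since every mouse will reach the swim having already been suspended. Could that create or erase a genotype difference? It would need to have a large, lasting effect that differed between genotypes, or push both groups to the ceiling. A single six-minute session followed by a week of recovery is unlikely to do either, and any modest rise in baseline immobility should affect both groups. I'll keep the order.

I shouldn't expect the differences to match in seconds. Hanging and floating make different physical demands, have different baselines and don't depend on identical circuitry. I'll fix the scoring windows beforehand, analyse each test separately with litter accounted for, and compare standardised effects with their confidence intervals. Sixteen per group gives roughly 80% power for a difference of one standard deviation, so a moderate effect could reach significance in only one test without the two really disagreeing.

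If early Hap1 loss produces a depressive-like state, knockouts should spend more time immobile than their Cre-negative littermates in both tests. The direction should agree, with no firm reason to predict which gap will be larger.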